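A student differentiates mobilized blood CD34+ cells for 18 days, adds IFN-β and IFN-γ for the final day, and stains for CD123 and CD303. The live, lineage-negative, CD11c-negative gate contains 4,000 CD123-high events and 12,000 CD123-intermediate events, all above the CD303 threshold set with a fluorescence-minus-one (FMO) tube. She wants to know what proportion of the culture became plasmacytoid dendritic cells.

IFN-γ induces CD64, an Fc receptor that can hold antibodies regardless of their target, so those abundant intermediate cells deserve suspicion.

Write each cell's fluorescence as F = B + S + N, where B is background, S is specific staining, and N is nonspecific binding. The FMO measures only B. Exceeding it establishes that S + N is positive, even when S is zero. A conventional blocker may leave N untouched, so unchanged staining settles nothing.

Isolating S therefore requires suppressing N while preserving S. Human IgG combined with an Fc blocker such as TruStain FcX can nearly achieve this. Use 2.5 µL of each in 50 µL total, titrating IgG, for 15 minutes at room temperature, then stain unwashed. Compare against unblocked and singly blocked aliquots, confirming that CD123-high staining survives.

If intermediate fluorescence falls to B, it was essentially all N. The proportion is then 4,000 divided by all live events, and counting both populations would inflate it by (4,000 + 12,000)/4,000, or fourfold.

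CD64's role is only inferred. Test surviving signal against CLEC4C mRNA in sorted cells.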